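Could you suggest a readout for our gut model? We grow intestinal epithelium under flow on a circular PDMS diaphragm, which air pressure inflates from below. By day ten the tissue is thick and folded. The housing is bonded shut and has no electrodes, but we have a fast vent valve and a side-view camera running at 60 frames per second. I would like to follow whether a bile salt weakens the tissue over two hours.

The usual approach is to compare dome height at a fixed pressure, but PDMS supplies so much of the stiffness that height may not change detectably. Soft tissue can still add substantial damping, so time the deflation.

Convert the dome's arc length to strain, and find a range where steady strain is linear in pressure. Hold there until steady, vent abruptly and film for at least five seconds. After any instantaneous jump, fit ε(t) = ε_rest + A·exp(−t/τ) and inspect the residuals. The constant τ is the retardation time.

Repeat throughout the exposure, alongside untreated devices. Then trypsinize for about an hour, confirm that the cells are gone and remeasure with identical tubing and valve settings. This baseline is essential because it captures both PDMS response and venting lag.

Mature epithelium may lengthen recovery by roughly half, and damage should bring τ toward baseline. Results vary between labs, so first confirm that your intact and stripped diaphragms differ beyond the scatter between releases and devices. Check any decline against junction staining.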